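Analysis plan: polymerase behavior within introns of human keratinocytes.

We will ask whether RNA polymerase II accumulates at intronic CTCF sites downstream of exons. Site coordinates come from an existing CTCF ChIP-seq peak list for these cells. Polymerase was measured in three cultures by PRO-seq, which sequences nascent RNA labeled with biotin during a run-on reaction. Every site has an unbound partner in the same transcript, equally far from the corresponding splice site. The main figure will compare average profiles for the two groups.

We will compare the bound and unbound profiles directly. Division by input is needed when polymerase is measured by ChIP-seq, because distinctive chromatin can yield extra DNA before any antibody is added. Our signal comes from nascent RNA, so it does not depend on recovering sheared chromatin. The CTCF ChIP supplies only coordinates, and no chromatin input is required.

We will assign each uniquely mapped read to the position of the RNA's 3′ end, keep sense-strand reads, and orient all windows in the direction of transcription. Pairs near promoters or transcribed enhancers will be excluded so that initiation is not mistaken for slowed elongation. Counts will be scaled by each transcript's gene-body density to keep highly expressed genes from dominating.

We will then plot both averages and estimate the paired difference in a central window, with confidence intervals from resampling genes. A local peak at bound sites that appears in all three cultures will support pausing. A flat average will be reported as no detectable general effect, leaving open pausing at a few loci.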